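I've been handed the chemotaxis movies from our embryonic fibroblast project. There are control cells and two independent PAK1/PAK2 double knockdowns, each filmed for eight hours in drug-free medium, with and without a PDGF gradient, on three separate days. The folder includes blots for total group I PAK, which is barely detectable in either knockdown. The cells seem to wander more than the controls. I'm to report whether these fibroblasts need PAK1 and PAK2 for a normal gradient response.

Before I start, is there a reason to distrust the straightforward comparison? The one I know concerns kinase inhibitors and overexpressed kinase-dead PAK. Those leave an inactive protein that still binds Rac and other partners. In fibroblasts it appears to build up as a scaffold and push PI3K signalling high enough to obscure a gradient. Labs disagree on how general that is, so with such reagents I would check phospho-AKT and cortactin rings in our own cells, then see whether the defect survived PI3K co-inhibition.

These cells, though, were depleted of the protein and given no drug. There is no pool of inhibited PAK to accumulate. Adding PI3K inhibitor arms would control for something absent, so I'll do the ordinary analysis.

First, I'll match the blots to the filming days, so that I know the tracked cells were depleted.

Second, I'll track blind to condition, applying the same exclusions for division, collision and death throughout. I'll trim tracks to equal durations, because persistence depends on how long a cell is followed.

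Third, I'll divide each cell's net displacement by its path length. For each condition and day, the gradient response will be mean persistence with the gradient minus mean persistence without it.

Fourth, I'll compare each knockdown's response with the control's, treating days as replicates and reporting the difference with its confidence interval. Both knockdowns should agree if the effect is on target.

Fifth, I'll assess speed and alignment with the gradient separately, since a straight path can be slow or point the wrong way.

If both knockdowns weaken the response, I'll write that these cells need PAK1, PAK2 or both to respond normally. That answers the question I was asked. I'll word it as a claim about the proteins, because depletion removes their binding and catalytic functions together.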